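Picture protein clumped onto silica beads. Digest it overnight at room temperature, and you identify fewer proteins than with a quick, hot digest using heat-stable enzyme. Possibly the clumps stay closed, although the peptides you do recover look beautifully cut.

Now picture a kidney stone, briefly ground by hand for culture. The plate can stay blank, while a slurry made by bead beating yields colonies. The microbes are probably trapped in coarse fragments. Both methods seem to report only the accessible portion.

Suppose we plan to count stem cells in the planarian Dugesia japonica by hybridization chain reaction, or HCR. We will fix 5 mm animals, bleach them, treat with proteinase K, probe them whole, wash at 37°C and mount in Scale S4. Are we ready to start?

Notice that our targets are buried, and buried things tend to be undercounted. The worm is our clump or stone, and crisp outer cells could reassure us just as those peptides do. I suspect we would miss the interior, but we can't pulverize an animal whose cells we want to count.

So borrow what is known from Schmidtea mediterranea. There, DEEP-Clear S1 solution improves both deep labeling and cell brightness, probably by loosening tissue. Proteinase K mainly helps penetration, and adds nothing to S1. Give bleached animals 30 minutes in S1 at 37°C and, because our species differs, compare them with digested and untreated ones in single deep planes. Wash probes out at room temperature, which roughly triples signal in Schmidtea, with irradiated animals as a specificity control. Finally, Scale S4 abolishes HCR fluorescence, so mount in 80% glycerol.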